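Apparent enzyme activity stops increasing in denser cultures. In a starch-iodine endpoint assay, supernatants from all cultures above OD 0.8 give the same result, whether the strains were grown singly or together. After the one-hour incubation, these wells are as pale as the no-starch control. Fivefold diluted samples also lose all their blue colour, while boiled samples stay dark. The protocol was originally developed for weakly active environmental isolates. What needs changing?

The assay is running out of starch, so every sufficiently active sample gives the same reading. Use less enzyme and a shorter incubation.

1. Dilute your strongest supernatant 10-, 30-, 100-, 300- and 1,000-fold in assay buffer, keeping starch unchanged.
2. Sample at 0, 2, 5, 10 and 20 minutes. Stop each aliquot with HCl, add iodine and read at 580 nm against starch standards.
3. Choose conditions that consume about 10 to 30% of the starch, where halving the enzyme halves the rate.
4. Rerun every supernatant at two suitable dilutions, keeping the boiled controls. Multiply rates by the dilution factor, and divide by culture OD for activity per biomass.

Treat the existing pale readings as lower bounds, since they could hide large differences between single and mixed cultures.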